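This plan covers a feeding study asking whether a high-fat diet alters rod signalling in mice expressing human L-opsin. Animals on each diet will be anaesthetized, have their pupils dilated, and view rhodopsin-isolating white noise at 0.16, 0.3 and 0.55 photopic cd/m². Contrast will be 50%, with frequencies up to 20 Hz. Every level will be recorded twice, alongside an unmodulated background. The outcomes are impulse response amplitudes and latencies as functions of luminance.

Most analysts would begin by locating a trough and the following peak in every trace, and that is appropriate here. It fails in this strain at about 2.5 to 10 cd/m², where rhodopsin modulation can evoke a sign-reversed cone-like waveform almost as large as the directly driven cone response. Such levels must be identified beforehand and presented outside the rod curves. Our brightest background is 0.55 cd/m², within the range of normal rod waveforms, so all three levels will receive the standard analysis.

1. We will cross-correlate each recording with rhodopsin excitation, calculated from the combined LED outputs, to obtain its impulse response.

2. The unmodulated recordings will pass through the same calculation to show how large a deflection noise alone produces.

3. We will correlate each pair of repeats point by point to document reproducibility, then average them within each animal and level.

4. The mean of the first 6 ms will define baseline. We will mark the first trough, N1, near 32 ms, the peak, P1, near 60 ms, and the late trough, N2, at about 105 to 140 ms.

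5. N1 and N2 amplitudes will be taken from baseline, and P1 amplitude from N1. All latencies will run from zero lag.

6. We will plot each measure against luminance and compare diets, treating levels as repeated measurements within each mouse. N2 is expected to shrink roughly fourfold over this range, so that decline alone will not indicate a dietary effect. Nor will we attribute N2 changes to ganglion cells, since that origin is only a hypothesis.

The expected timings and luminance ranges come from one laboratory, and experience in others has been mixed. Whoever runs the analysis should therefore verify the search windows on the control-diet average, then apply the same windows to both groups.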